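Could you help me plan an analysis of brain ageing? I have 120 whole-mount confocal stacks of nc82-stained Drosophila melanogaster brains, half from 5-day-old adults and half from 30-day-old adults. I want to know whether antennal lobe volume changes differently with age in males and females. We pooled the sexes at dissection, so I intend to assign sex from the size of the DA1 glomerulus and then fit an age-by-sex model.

Labels based on DA1 could put roughly one brain in seven in the wrong group. Because DA1 is part of the lobe you are measuring, those errors could also create or hide your interaction. Assign sex from the protocerebrum, where the male-enlarged regions are together about 40% bigger and the sexes barely overlap. You can see this without registration.

1. Prepare separate brains of known sex at both ages, and compare single slices at matching depths.
2. Learn the expanded male ring around the mushroom body peduncle, the thicker arch above the central complex, and the larger lateral junction where they meet. Then check for enlargement of the pars intercerebralis region at the dorsal midline.
3. Test yourself blind on fresh brains of known sex. Expect nearly 100% with good preparations, but confirm this at both ages, since the evidence comes from one laboratory. If errors recur, check landmarks, dorsal damage and antibody penetration.
4. Score your 120 stacks with ages and lobe measurements hidden.

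Then fit volume against age, sex and their interaction.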